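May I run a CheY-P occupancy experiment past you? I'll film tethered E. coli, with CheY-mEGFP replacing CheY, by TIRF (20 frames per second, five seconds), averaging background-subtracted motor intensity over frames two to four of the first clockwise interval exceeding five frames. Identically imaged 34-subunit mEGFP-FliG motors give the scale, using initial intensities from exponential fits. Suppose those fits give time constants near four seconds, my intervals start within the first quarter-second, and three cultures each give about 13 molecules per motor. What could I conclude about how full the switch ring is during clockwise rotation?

You could conclude that the ring is only partly occupied during clockwise rotation, with about 13 CheY-P molecules on roughly 34 FliM sites, or around 40 percent. Clockwise rotation would not require anything close to saturation.

The thing I'd want to size up is that you measure the two signals differently. The FliG fit extrapolates to the moment before any bleaching, whereas the CheY average comes from frames that have already had some light, so it will read low. How low? Each frame takes 50 ms, so frames two to four are centred about 0.125 seconds into the interval. With intervals starting in the first quarter-second, you are measuring after roughly 0.1 to 0.4 seconds of illumination. A four-second time constant gives a loss of about 3 to 9 percent, and exchange of bound CheY with less bleached molecules from the cytoplasm would tend to reduce that. Correcting for it moves 13 to about 14 at most. To disguise a full ring, bleaching would have to remove about 60 percent of the signal, which would take nearly four seconds.

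Averaging three frames is noisier than fitting a whole trace, but that scatter averages out across motors. It is also the sensible choice for CheY, whose intensity changes with binding and switching and so wouldn't follow a simple bleaching curve. Both strains use the same fluorophore and imaging settings, and the fusion replaces native CheY, so there is no untagged pool filling the other sites.

The denominator depends a little on ring size. If these switching motors carry nearer 45 FliM subunits, occupancy would be about 30 percent, which leads to the same conclusion. I'd report an average of about 13 CheY-P per clockwise motor, calibrated to 34 FliG, filling roughly a third to two-fifths of the ring.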